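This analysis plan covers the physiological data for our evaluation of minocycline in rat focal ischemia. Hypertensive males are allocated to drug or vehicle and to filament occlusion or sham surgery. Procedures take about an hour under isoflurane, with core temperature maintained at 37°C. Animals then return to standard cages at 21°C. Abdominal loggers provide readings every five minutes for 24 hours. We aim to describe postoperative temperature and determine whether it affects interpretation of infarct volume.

We expect all arms, including vehicle, to cool by 2–3°C, reaching about 34.5°C around 45 minutes after waking and recovering over a few hours. Impaired thermoregulation can outlast isoflurane clearance. No offsetting fever will be assumed, since this strain may reach only 37–38°C after occlusion even when warmed. Because the expected dip is extrapolated from animals without stroke, sham and stroke traces will be examined separately.

Traces will be aligned to waking and reported with cage-side air temperature. For each rat we will extract the minimum, time to minimum and minutes below 36°C. Daily averages would dilute the trough, and the minimum of a group curve would understate individual cooling.

We will report absolute values alongside treatment differences. Equal temperatures will not be taken as evidence of normothermia, because shared cooling is protective and could enhance the drug's action.

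If cooling occurs, any infarct benefit will remain provisional until repeated under measured normothermia, with cages half over 37°C mats for about six hours, 24-hour logging and further warming as needed.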